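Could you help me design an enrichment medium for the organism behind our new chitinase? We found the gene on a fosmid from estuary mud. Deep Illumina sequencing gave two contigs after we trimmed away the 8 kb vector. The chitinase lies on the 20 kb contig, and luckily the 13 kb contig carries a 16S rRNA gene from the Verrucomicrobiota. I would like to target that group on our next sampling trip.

Before choosing a medium, establish that both genes came from one organism. Your fosmid could hold two unrelated inserts separated by two vector copies, which short reads collapse and trimming hides. At 49 kb, that circle would still package normally.

Sequence a restreaked clone with long reads, keep the vector, and require reads crossing each whole backbone into unique flanks. Confirm the map by digestion. If the contigs join without intervening vector, target Verrucomicrobiota. If vector separates them, the 16S gene cannot identify the chitinase's owner, so classify the 20 kb contig independently.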